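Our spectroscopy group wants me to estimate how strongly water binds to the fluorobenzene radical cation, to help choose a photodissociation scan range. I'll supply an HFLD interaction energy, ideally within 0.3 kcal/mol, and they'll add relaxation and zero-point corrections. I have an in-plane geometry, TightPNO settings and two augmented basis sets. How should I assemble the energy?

I'm building a sum whose terms have different requirements. It's tempting to impose the strictest on all of them, but a needless constraint can degrade a term that was better without it.

Here dispersion demands a restricted determinant. Using that for the Hartree–Fock term too typically means errors of half to one kcal/mol in such complexes, possibly from omitted spin polarization. The scan could be misplaced in either direction.

So I'll form the counterpoise-corrected reference interaction energy with unrestricted Hartree–Fock, which usually does better here despite its poor MP2 results. To that I'll add dispersion from quasi-restricted orbitals. I'll look at ⟨S²⟩ for both complex and cation, and try restricted totals only if either is badly contaminated, with an excess around 0.2 as my prompt. The number goes to the group after a DLPNO-CCSD(T) check.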